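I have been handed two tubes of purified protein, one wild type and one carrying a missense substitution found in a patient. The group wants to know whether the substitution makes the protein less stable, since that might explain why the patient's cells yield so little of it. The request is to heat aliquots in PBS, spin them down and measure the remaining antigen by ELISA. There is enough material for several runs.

What would overlapping curves tell me? They would only describe behaviour in PBS. Cells are packed with macromolecules, which favour self-association, so a variant can look normal in buffer and still be clearly less stable when crowded. I therefore need four series, heated together in triplicate: each protein with and without 30% Ficoll. I will normalize each series to its own 4°C control, fit the temperature of half loss, and compare the variant-minus-wild-type gap between media. Nobody can tell me how often buffer hides a defect, so I will check this pair directly.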